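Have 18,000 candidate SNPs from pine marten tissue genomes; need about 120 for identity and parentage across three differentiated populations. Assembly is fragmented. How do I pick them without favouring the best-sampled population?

Calculate allele frequencies separately in each population, then choose SNPs to improve whichever population your panel currently serves worst. Ranking on pooled frequency favours the largest sample and rewards loci that differ between populations but vary little within them.

- Filter for quality within each population. Require about 90% call rate, and remove repeats, sex-linked scaffolds and sites with excess depth or heterozygosity, which suggest collapsed paralogues. Don't test Hardy-Weinberg on pooled data.
- Require about 60 to 100 bases of unique flank on each side, with no variants under the primers in any population. Keep amplicons under 120 bp if you'll use scats or hair.
- Remove close relatives before estimating frequencies, and rank on a lower confidence bound so lucky estimates from small samples don't win. Check by repeatedly downsampling to your smallest group.
- Start with loci whose minor allele frequency exceeds 0.3 in all three populations, relaxing to 0.2 if needed. Then add loci one at a time for the population with the weakest parentage exclusion power.
- Take one SNP per scaffold initially, and prune pairs with r² above about 0.2 within populations, allowing for noise in small samples. Separate scaffolds can still be neighbours, so place them against a chromosome-level mustelid assembly and aim for several megabases between markers.

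Check how the 18,000 were discovered, too. If they came mostly from one population or passed a pooled frequency filter, return to the jointly called variants and refilter.

Order about 160 to 180 assays to allow for failures, and validate on independent animals from each population, including known families. Aim for a sibling probability of identity below 0.0001 in each, and simulate parentage in CERVUS or COLONY with realistic error rates and unsampled parents. Parentage will be the limiting task.

If shared SNPs are scarce, use a core of about 75 plus 15 chosen for each population. If close relatives still compete as parents, switch to microhaplotypes, which give more alleles per amplicon.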